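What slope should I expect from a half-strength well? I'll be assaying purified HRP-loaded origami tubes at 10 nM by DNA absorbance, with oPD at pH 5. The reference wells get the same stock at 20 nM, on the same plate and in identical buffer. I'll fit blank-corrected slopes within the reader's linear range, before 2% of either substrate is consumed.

Substrate exhaustion won't matter at such low conversion. Predicting activity from a DNA reading can be risky, though, when it means carrying a rate over from free enzyme to encased enzyme, because occupancy and perhaps speed differ. Tubes can be fivefold less active with oPD, and more so with TMB, while well-loaded closed cages can be nearly ten times faster with ABTS at pH 7.5. Labs disagree, so check directly if you ever use a free reference.

Here nothing crosses between forms. Both wells draw on one stock, with the same share of empty tubes and the same surroundings for each enzyme. Dilute as planned, and expect about half the reference slope.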